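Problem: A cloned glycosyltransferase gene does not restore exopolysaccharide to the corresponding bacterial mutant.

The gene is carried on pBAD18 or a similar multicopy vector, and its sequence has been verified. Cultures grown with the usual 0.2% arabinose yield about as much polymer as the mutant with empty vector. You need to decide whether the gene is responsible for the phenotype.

Test for rescue without arabinose, and induce the same construct in the wild type. Background transcription can provide sufficient enzyme, whereas an overdose can reproduce the mutant defect, so induced cultures alone may lead you to discard the right gene.

1. Prepare wild type and mutant with either empty vector or construct, using arabinose-free starters.
2. Inoculate glucose-free medium containing no arabinose or 0.2%, preferably with doses in between. Glucose suppresses background expression.
3. Monitor growth, sample at equivalent phases, and express polymer per cell density.
4. For each dose, subtract the empty-vector mutant's value from that of the mutant with the construct. Divide by the gap between the empty-vector wild type and mutant, and multiply by 100 for percent rescue.

Accept consistent uninduced rescue as complementation. Disregard failure at any dose where the construct impairs wild-type growth or production relative to empty vector. Raise the dose if rescue is incomplete and the wild type is healthy. If all doses fail, use a single copy with its own promoter.

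Evidence for this effect is narrow, and some genes do need induction, so always run both conditions.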